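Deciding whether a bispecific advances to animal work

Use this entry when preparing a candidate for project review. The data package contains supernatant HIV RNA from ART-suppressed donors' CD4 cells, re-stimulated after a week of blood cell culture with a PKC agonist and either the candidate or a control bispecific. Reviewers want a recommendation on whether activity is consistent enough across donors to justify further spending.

Simply counting responders could reject a useful candidate, because agonist pretreatment alone can lower RNA and may hide its effect.

1. Obtain vehicle and agonist-only results for every donor, rerunning all arms if necessary, because both bispecific arms contain agonist.
2. Before viewing candidate results, flag agonist-only drops from vehicle that exceed replicate variation, so outcomes cannot influence flags.
3. Call flagged donors' candidate-versus-control nulls inconclusive, since little response may have remained.
4. Base the recommendation on all donors, pooled and grouped, because evidence is thin and flags are not proven to predict non-response.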